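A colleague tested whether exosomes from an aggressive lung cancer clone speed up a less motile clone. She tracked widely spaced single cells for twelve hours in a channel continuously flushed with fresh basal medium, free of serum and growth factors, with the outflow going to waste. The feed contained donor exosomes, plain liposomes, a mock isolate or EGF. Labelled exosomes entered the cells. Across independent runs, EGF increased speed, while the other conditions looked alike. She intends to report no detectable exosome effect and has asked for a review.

Adding exosomes and comparing speeds is the standard test, and it can miss activity when recipients are already surrounded by their own vesicles and abundant growth factors. In a static spheroid culture, that would justify reducing secretion with GW4869 and looking for rescue by donor exosomes.

Here, fresh basal medium passes once over isolated cells. It supplies no growth factors and carries released vesicles away, so the background that could hide a response does not build up. The EGF response also confirms that the cells can move faster. Her direct comparison is appropriate, and an inhibitor would add effects on ceramide metabolism without solving a problem she has.

She should complete the ordinary analysis as follows.

1. She should confirm from her records that flow rate, coating and imaging interval matched across channels, because each can affect measured speed.
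2. With treatment labels concealed, she should apply the same tracking rules everywhere, including those for dying, dividing and colliding cells.
3. She should calculate each cell's speed as path length divided by time tracked, then average within each condition and run.
4. For each run, she should subtract the liposome mean from the exosome mean. The average of these differences and its confidence interval are the main result. Runs are the replicates, since cells in one channel share their conditions.
5. She should show the corresponding EGF and mock comparisons, along with the uptake images, and state the exosome concentration.
6. She should compare the interval with the smallest increase that would matter biologically. If it excludes that increase, the negative result is informative. If it is wide, more independent runs are needed.

Her proposed reading stands: these exosomes did not detectably increase speed at the tested dose over twelve hours. She should keep those limits in the sentence, because longer exposures were not examined.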